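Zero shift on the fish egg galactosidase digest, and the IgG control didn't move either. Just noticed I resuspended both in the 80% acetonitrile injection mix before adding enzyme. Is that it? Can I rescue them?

Yes, that's almost certainly it. That much acetonitrile will denature the galactosidase, and it explains why the IgG control failed too. The glycans and any label should be unharmed, so both are very likely rescuable.

Dry the tubes completely in a vacuum concentrator with little or no heat. Redissolve in water, vortexing well and rinsing the walls, since glycans can come out of high acetonitrile with the protein. Add reaction buffer to working strength, allowing for any already dried in the tube, and make up to 10 to 20 µL with fresh enzyme at the usual amount. Don't count on the original enzyme recovering. Incubate overnight at 37 °C. If your injection mix contains ammonium formate or acid, spot a little on pH paper before adding enzyme.

If the egg sample is scarce, redigest the IgG first, or hold half back. The G1F and G2F peaks should collapse into G0F. If they don't, try fresh IgG glycans in clean buffer: success there means the rescued tubes need desalting, while failure points to the enzyme or buffer. If the IgG shifts and the egg glycans don't, try adding sialidase, as fish egg glycans are often heavily sialylated, and check that your enzyme covers both beta1-3 and beta1-4 linkages. Alpha1-3/4 fucosidase can also expose Lewis X galactose. If peaks still resist, check by MS/MS for an extra antenna hexose before calling galactose absent. Zebrafish egg glycans can end in Gal beta1-4Gal, which resists bovine testis galactosidase and blocks that fucosidase, even when the IgG control works.

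Add the acetonitrile only at the end, after removing the enzyme.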